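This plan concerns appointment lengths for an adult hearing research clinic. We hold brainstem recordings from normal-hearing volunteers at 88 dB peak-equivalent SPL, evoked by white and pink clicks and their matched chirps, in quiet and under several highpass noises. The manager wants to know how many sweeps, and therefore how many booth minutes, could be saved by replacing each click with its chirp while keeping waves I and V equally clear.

Savings will be calculated from recorded chirp responses. Shifting and summing click bands would overstate them, because loud chirps also shrink basal contributions. Intense low frequencies probably excite the base, and the chirp separates that excitation in time from the on-frequency drive. A pink spectrum deepens the loss without improving the percentage apical gain.

For each spectrum and wave, we will calculate G, the broadband chirp amplitude divided by the click amplitude. With equal noise per sweep, the required sweeps equal the click sweeps divided by G². Minutes equal sweeps divided by presentations per minute. Squaring makes an optimistic G costly.

We provisionally expect substantial wave-V savings for white and modest savings for pink. We will budget no wave-I saving for pink unless the recordings support one.

Because the evidence is narrow, we will check the explanation. We will subtract successive masking conditions, align click and chirp within each band, and compute 100 × (chirp − click)/click from integrated absolute amplitudes, bootstrapping over volunteers. Negative basal values cannot come from synchronization alone.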